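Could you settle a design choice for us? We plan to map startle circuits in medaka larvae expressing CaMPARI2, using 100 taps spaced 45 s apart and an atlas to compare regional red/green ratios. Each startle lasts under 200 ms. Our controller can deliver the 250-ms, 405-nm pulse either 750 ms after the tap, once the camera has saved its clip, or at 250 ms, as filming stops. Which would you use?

Both options sample a short event through a short window, so the question is when the indicator is ready to be sampled. A reporter that sits several steps downstream of an event can reach its most responsive state after the event has ended. A window placed close behind the action may then close too soon.

Your camera follows the movement, but your light acts on CaMPARI2. If the protein is still becoming convertible at 250 ms, active regions will barely separate from controls, and you could leave real parts of the circuit off the map.

I would start with 750 ms. In zebrafish escapes, pulses beginning 500-750 ms after the stimulus can label more strongly and consistently than those beginning at 250 ms, probably because calcium takes time to build and the indicator changes state slowly. Results differ between labs, and for medaka this is only a suspicion.

Before committing, borrow a pulse generator and try onsets of 250, 500, 750 and 1,000 ms with about ten larvae each. Pick the auditory and reticulospinal regions you will score beforehand, and give controls the same taps with each pulse ending as the tap begins. Keep the onset that gives strong enrichment with good agreement between fish.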